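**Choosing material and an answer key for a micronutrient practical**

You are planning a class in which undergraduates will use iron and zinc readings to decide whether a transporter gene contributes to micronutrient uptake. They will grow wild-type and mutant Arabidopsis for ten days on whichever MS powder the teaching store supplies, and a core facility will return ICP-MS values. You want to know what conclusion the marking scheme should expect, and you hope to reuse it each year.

The metal difference between two Arabidopsis genotypes can depend on citrate in the medium, even when they share a plate. At ten days, iron falls as citrate rises from 0 to 100 µM, and a mutant with no clear zinc deficit can drop to roughly half the control's zinc. Standard MS lacks citrate, but one premix is reported to contain 50 µM. Your answer key could therefore depend on what the store orders.

1. Obtain the full formulation and look for any citrate, including ferric citrate. If there is none, keep that product and prepare the key on it. If it is present or undisclosed, continue below, as not every mutant is known to respond.
2. Make MS from individual salts. For macronutrients, use NH₄NO₃ 1650, KNO₃ 1900, CaCl₂·2H₂O 440, MgSO₄·7H₂O 370 and KH₂PO₄ 170, all in mg per litre.
3. In the same units, add H₃BO₃ 6.2, MnSO₄·H₂O 16.9, ZnSO₄·7H₂O 8.6, KI 0.83, Na₂MoO₄·2H₂O 0.25, CuSO₄·5H₂O 0.025 and CoCl₂·6H₂O 0.025. Supply iron as FeSO₄·7H₂O 27.8 with Na₂EDTA·2H₂O 37.3.
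4. Divide the batch into portions with 0, 50 and 100 µM citrate, and set each to pH 5.7. Grow both genotypes on these and on the store's powder.
5. Take three replicates of about 200 seedlings on day 10, and three of about 100 around day 13. The later harvest can show a deficit that the first misses.
6. Rinse four times in distilled water, dry at 75°C for three days, weigh and submit for ICP-MS. Record total metal and concentration separately.
7. Calculate mutant-to-wild-type ratios, and test for an interaction between genotype and citrate at each age.

Steady ratios mean that the class can use the powder. If the powder alone stands apart, investigate its other ingredients. If a difference needs citrate or older seedlings, fix those conditions in the class protocol and award the marks for a conclusion that states them.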